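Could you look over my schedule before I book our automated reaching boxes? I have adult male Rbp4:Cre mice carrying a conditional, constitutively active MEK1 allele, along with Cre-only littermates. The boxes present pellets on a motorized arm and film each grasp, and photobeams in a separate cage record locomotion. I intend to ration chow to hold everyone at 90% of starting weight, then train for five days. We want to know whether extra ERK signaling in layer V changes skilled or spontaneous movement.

Please drop the rationing. Rbp4:Cre also recombines in liver, and this cross develops liver enlargement. Such mice can sicken and die on mild restriction, for reasons still unsettled, and the heavy organ may hide wasting.

First compare liver-to-body weight ratios in a few age-matched mice of each genotype, and test the liver for recombination. Give the behavioral cohort sucrose pellets at home for at least a week, followed by two days of box habituation and two of shaping.

Program one 5-minute session daily. Pull everyone's chow 2 hours beforehand, extending toward 4 only if healthy mice barely reach, and feed freely otherwise. Inspect body condition daily. Illness means ending the fasts and calling your veterinarian, and any death needs a necropsy.

Require 20 shaping reaches, export successes divided by attempts, compare attempts and exclusions across genotypes, and verify that controls improve.

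Fewer beam breaks could reflect liver disease, which your littermates cannot control for. Report them as lower spontaneous activity, add rotarod, and reserve layer V claims for a brain-restricted manipulation.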